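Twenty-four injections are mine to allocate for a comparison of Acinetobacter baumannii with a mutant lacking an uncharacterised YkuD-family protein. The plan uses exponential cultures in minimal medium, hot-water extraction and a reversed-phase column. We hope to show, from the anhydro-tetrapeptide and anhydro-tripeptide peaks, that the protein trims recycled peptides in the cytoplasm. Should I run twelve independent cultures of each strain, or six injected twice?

Either allocation spends everything on one observation, made at the end of a supply chain. What reaches the end depends on what entered at the beginning, and extra repeats can't tell me which link changed.

This chain starts at the wall. A periplasmic L,D-transpeptidase puts tripeptide stems there, and turnover releases them ready-made. If that is our protein, deleting it will give more anhydro-tetrapeptide and less anhydro-tripeptide. Twelve cultures would agree beautifully, and I'd credit it with trimming that another enzyme is still performing.

So the injections must distinguish a wall poor in tripeptide from a missing cytoplasmic L,D-carboxypeptidase. I'll use three independent cultures per strain and divide the runs four ways.

Six go to the original extracts, with UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide added to the target list. If trimming has failed, Mpl will attach untrimmed peptide, and the tetrapeptide precursor should become abundant. Without the transpeptidase it should remain undetectable.

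Six go to muramidase digests of sacculi, where losing 3-3 links and tripeptide stems would identify a transpeptidase defect.

The last twelve go to parent and mutant with the importer gene ampG deleted, six for cells and six for supernatants. If our protein works in the cytoplasm, these two strains should have matching anhydro-tetrapeptide levels.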